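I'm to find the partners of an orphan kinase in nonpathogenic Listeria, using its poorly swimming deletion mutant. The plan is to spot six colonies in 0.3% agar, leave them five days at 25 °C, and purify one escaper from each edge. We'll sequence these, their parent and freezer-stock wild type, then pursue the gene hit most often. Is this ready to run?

What does a cell have to do to get picked? It has to arrive first, and repairing the defect is only one help with that. When a selection also rewards general improvement, winners can carry both kinds of change. If the improvements fall in one gene while the repairs scatter, a tally favours the improvement.

A few days in soft agar can select mutations even in motile Listeria. So a gene hit in all six escapers might just speed spreading, and I'd be calling it a kinase partner. Wild type from the freezer can't warn me, having never run the race.

Before starting, I'll add at least two independent wild-type colonies, with the same agar and five days, and purify and sequence their edges too. After subtracting each parent's variants, I'll mark genes hit in both backgrounds as probable assay adaptations, then look for a common pathway among the changes found only in the escapers.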